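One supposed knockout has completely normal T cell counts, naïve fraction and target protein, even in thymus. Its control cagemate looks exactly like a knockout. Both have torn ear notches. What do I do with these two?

They have almost certainly been swapped. Two cagemates with exactly reciprocal phenotypes and unreadable notches point to an identification error, whereas failed deletion would explain only one of them.

1. Take fresh tissue from each, or use leftover cells if they have been culled. The original clips can't tell you which mouse is which now. If they're alive, give them new identifiers as you sample and hold off breeding.
2. Have someone genotype them blind for Cre and the floxed, wild-type and deleted alleles, alongside known controls.
3. If the genotypes are reversed, correct the records, note why, and analyze each under its confirmed genotype. Check the other cagemates too.
4. If fresh tissue matches the original records, suspect tubes swapped at harvest. Genotype the cells you actually assayed, or repeat the stain on fresh blood.

If you can't establish identity from DNA, exclude both and record the reason. Don't reassign them on phenotype alone, since that biases the result toward what you expect.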